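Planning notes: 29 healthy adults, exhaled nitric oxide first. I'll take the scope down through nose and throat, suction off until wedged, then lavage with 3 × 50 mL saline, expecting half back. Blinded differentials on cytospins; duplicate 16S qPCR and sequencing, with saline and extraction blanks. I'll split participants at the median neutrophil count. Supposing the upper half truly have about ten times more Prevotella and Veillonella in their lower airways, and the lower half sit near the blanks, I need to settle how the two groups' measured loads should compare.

Let's put the signal and its competitors on the same scale. We recover about 75 mL, of which roughly 1 mL is airway lining fluid, so we dilute the lung's contents about a hundredfold. As a rough guess, the richer samples will hold 10⁴ to 10⁵ 16S copies per mL, against a background from saline and reagents equivalent to 10² to 10³. Nothing saturates at those levels, and variation in recovery of perhaps twofold is small beside a tenfold difference.

Our first competitor is the throat, which carries these same genera and which our blanks never touch. At roughly 10⁸ copies per mL of secretion, 0.1 µL carried into the lavage adds about 10² per mL, and 1 µL adds about 10³. We would need around 10 µL or more to rival the upper group. That could happen with heavy coughing or accidental suction, but keeping suction off until wedged limits what enters the channel, and the nasal route avoids the mouth. Carryover also has no obvious reason to follow neutrophil count, so it should mainly add scatter and raise both groups a little. Rinsing the scope before use would check its own background, although it would not measure throat carryover.

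The second competitor is that background floor. If the lower group contributes one unit, the upper group ten, and background another one, we measure eleven against two, or about fivefold. That compresses the ratio but preserves its direction. Subtracting blanks won't recover a precise ratio, because the denominator becomes small and noisy.

So we should expect clearly higher measured loads in the high-neutrophil half, probably severalfold and up to about tenfold for these genera, with the lower half near the blanks. We should multiply total qPCR copies by each genus's sequence fraction to compare them, since total 16S load may differ less.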